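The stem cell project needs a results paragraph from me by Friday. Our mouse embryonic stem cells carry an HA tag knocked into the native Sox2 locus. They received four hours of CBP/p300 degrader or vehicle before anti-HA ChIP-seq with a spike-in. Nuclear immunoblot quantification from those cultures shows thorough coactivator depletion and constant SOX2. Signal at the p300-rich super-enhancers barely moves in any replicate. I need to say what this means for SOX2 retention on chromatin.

A rushed paragraph saying that binding was unaffected would be wrong if the treated cells had gained enough protein to offset weaker binding. That is a risk with doxycycline-inducible constructs, whose expression can climb after a short loss of CBP/p300. Spike-ins do not account for it, and such experiments may need a different inducer dose in each arm.

Our tag sits in the native gene, so there is no inducible construct involved. Endogenous proteins can still change in abundance, but the blots from these cultures show that SOX2 did not. The straightforward reading holds, and I have no reason to repeat the experiment.

I will use the spike-in-scaled counts over a shared peak set, summarise fold changes at p300-rich and p300-poor sites separately, and show the replicate variation with the blots alongside. My paragraph will say that SOX2 remains at these super-enhancers largely independently of CBP/p300 over a four-hour treatment. I will leave open what happens after longer depletion, since we did not test it.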